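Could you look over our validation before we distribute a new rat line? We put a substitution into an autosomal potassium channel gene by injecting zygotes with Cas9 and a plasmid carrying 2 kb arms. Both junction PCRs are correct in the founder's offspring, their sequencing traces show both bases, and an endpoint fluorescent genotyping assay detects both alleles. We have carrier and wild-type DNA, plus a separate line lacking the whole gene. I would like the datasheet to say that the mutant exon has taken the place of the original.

Hold that sentence for now. Targeting can produce a tandem duplication much longer than your amplicons, with a normal exon in one repeat and the mutant exon in the other. Your assays would all pass, because the untargeted chromosome makes a normal signal look expected. The frequency of such events is not established, so check your own line. The first two steps matter most, and either can support your claim.

1. Cross a carrier to the deletion line. Identify pups with both the mutation and the deletion junction, then sequence the exon. After clean replacement, they have only the mutant base. A persisting normal base indicates an extra copy.

2. While they breed, count copies by digital PCR. Use an exon assay that detects both versions and an unlinked reference. Divide the carrier's target/reference ratio by the wild-type ratio and double it. Replacement predicts two copies, with normal and mutant at 1:1 by allele-specific probes. One retained normal copy predicts three, at 2:1. Endpoint fluorescence and trace heights are too rough for this.

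3. If either result is abnormal, sequence the genome, ideally from a homozygote identified by dosage. Such a duplication would give doubled depth and roughly half mutant reads. Use the depth boundaries and junction reads to define its extent and orientation.

4. Find which repeat holds the mutation, since short reads may not tell you. Pick a rare restriction site unique to the engineered copy, predict the fragments for each order, and compare them with a pulsed-field Southern blot.

5. Examine expression in knock-in/deletion tissue. Sequence the cDNA and, unless you have a mutation-specific antibody, use targeted mass spectrometry with labelled normal and mutant peptides. Total output can look normal, and transcript proportions need not match protein proportions. Also look for other duplicated genes, including intronic ones.

Until then, the datasheet should say that the mutation is present and the junctions are consistent with correct targeting.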